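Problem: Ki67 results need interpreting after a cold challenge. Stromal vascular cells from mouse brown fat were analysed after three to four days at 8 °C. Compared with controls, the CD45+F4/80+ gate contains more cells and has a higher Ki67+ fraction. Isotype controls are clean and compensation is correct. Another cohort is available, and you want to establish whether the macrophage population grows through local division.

Separate dendritic cells from macrophages before assigning the Ki67 signal to either. Monocyte-derived dendritic cells express F4/80 and expand in cold brown fat. Proliferation transcripts appear mainly in them and in type 1 dendritic cells, with little in the accumulating macrophages. Clean isotypes cannot exclude this explanation, because the staining is real.

1. Rebuild the panel, which is the step that matters most. Exclude eosinophils and monocytes, and define macrophages by CD64 and MerTK together. Find dendritic cells among the remainder with CD11c and MHCII, adding CD11b and CD209a for the monocyte-derived subset. Do not rely on MHCII alone, since resident macrophages also carry it.

2. If single-cell data exist, overlay Adgre1, the F4/80 gene, with Mki67, Top2a and Birc5. Distinguish monocyte-derived dendritic cells (Cd209a, Itgam), type 1 dendritic cells (high Irf8), resident macrophages (Folr2, Mrc1) and lipid-handling macrophages (Trem2, Gpnmb).

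3. Record every subset's count per depot and cycling fraction at both temperatures. The pooled reading is P = Σ(w × p), where w is the subset's share of the gate and p is its cycling fraction. Its contribution is w × p / P. Hypothetically, 25% dendritic cells cycling at 30% and 75% macrophages cycling at 2% would read 9%, with dendritic cells supplying five sixths.

4. Back-gate the Ki67+ events onto the identity markers, and confirm with a two-hour EdU pulse on day three or four. Claim macrophage proliferation only if labelling still rises without the dendritic cells.

5. Describe the original counts and percentages as those of "F4/80+ myeloid cells". Name dendritic cells as likely contributors, and do not use that cycling to explain macrophage expansion.

Monocyte fate mapping cannot replace these steps, because monocytes produce both cell types. The dendritic cell attribution rests on transcripts from one depot and time point without flow confirmation, and macrophage recruitment is inferred. Your new cohort may therefore reveal some macrophage division.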